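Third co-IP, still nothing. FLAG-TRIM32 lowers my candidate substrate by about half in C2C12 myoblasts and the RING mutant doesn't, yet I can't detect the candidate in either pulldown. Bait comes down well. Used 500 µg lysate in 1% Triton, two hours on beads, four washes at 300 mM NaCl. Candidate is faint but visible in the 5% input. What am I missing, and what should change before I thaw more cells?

Most likely you are washing away a transient interaction, with too little signal to see what remains. If 5% input is faint, a respectable 1% recovery would be invisible.

1. Use the RING mutant as your main bait, since it should bind without degrading the candidate. Give wild-type cells 10 µM MG132 for four hours.
2. Scale up to 2 mg of fresh lysate, elute with FLAG peptide and load everything.
3. Lyse in 0.3% NP-40 with 150 mM NaCl, bind for one to two hours, and do three quick, cold washes at the same salt.
4. Crosslink a parallel dish with 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 20 mM Tris. Use reducing sample buffer and include a crosslinked empty-vector control.

Before thawing, use leftover lysate to improve the blot until 1% input is visible. If you have RNA, check the candidate's transcript too, because RING dependence can also reflect an indirect effect.

If the crosslinked IP is blank, stop repeating co-IPs. Try TurboID for proximity or a denaturing ubiquitin pulldown comparing wild type with the mutant. Showing that it is a direct substrate will ultimately take ubiquitination with purified proteins.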